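An antibody-coated bead pulls one protein from a dissolved membrane, and a partner comes with it. Fish for the partner instead, and the first protein often stays behind, possibly because the complex comes apart. Demanding success both ways rejects real members.

Drug researchers similarly demand that a drug block a light-activated imitation from marking its binding site. With weak, greasy drugs, genuine sites can fail, perhaps because both molecules fit at once. Both rules require something that only some true cases can deliver.

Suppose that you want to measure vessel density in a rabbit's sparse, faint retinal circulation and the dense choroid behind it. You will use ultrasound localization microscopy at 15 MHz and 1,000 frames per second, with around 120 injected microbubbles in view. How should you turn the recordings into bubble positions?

Something must decide which echoes count, and a rule modelled on obvious bubbles will shortchange the others. Keeping the brightest 200 per frame sounds safe, but retinal bubbles, like those overlooked partners and sites, are real without meeting the standard. Clutter and noise probably outrank them, and the whole layer can appear bloodless.

So avoid any cap that frames routinely reach, even one above the expected count, and redo a capped map without it before believing an absence. Uncapping admits false positions too, so clean the data first. Align frames, filter tissue echoes, subtract the standard deviation of intensity in the vessel-free vitreous, and split the flow directions. Then localize, keeping tracks that last 10 frames or more.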